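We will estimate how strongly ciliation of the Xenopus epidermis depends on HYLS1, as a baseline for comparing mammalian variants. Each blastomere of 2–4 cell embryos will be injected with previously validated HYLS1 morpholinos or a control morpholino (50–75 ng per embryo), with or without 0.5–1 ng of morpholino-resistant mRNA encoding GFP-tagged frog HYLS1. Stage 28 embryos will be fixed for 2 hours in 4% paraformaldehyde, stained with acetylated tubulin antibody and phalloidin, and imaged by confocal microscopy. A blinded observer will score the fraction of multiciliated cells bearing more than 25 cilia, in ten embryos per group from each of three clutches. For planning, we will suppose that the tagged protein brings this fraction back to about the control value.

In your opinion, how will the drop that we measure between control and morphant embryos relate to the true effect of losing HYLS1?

I'll start with what the injections do besides removing HYLS1. A dose of 50–75 ng is substantial, and morpholinos can delay development or hit other transcripts, either of which could reduce ciliation. The control morpholino covers the injection wound and the chemical load, though not sequence-specific effects. If those caused much of the drop, however, restoring HYLS1 should leave much of it in place. Near-complete rescue makes that unlikely, and also shows that the GFP tag and added RNA are tolerated well enough.

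Next I wonder whether the preparation could hide cilia or cells. Two hours in paraformaldehyde preserves these stable, heavily acetylated axonemes and the actin that phalloidin binds. Permeabilisation, washing and mounting might flatten some tufts, but would have to destroy many cilia selectively in morphants to matter. Phalloidin comes after fixation, so it cannot affect basal body docking, and GFP is easily kept in a separate channel. Completely bald cells could drop out of the denominator if I recognised them only by their tufts, but their outlines and apical actin should let me count most of them.

That leaves the depth of depletion. Morpholinos do not remove maternally supplied protein and rarely block all new synthesis, and rescue says nothing about how much remains. The threshold also misses a cell that falls from 150 cilia to 40. Both could shrink the measured drop, although validated morpholinos delivered to every blastomere, with many divisions before ciliogenesis, should give substantial depletion.

I therefore expect the drop to be a real, HYLS1-specific effect and a fair measure of the knockdown, probably somewhat smaller than the effect of complete loss. Finding the size of that gap would take a null lacking maternal product. It does not undermine the baseline, so I would express each mammalian variant's rescue relative to the interval between morphants and frog HYLS1 rescue in the same clutch.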